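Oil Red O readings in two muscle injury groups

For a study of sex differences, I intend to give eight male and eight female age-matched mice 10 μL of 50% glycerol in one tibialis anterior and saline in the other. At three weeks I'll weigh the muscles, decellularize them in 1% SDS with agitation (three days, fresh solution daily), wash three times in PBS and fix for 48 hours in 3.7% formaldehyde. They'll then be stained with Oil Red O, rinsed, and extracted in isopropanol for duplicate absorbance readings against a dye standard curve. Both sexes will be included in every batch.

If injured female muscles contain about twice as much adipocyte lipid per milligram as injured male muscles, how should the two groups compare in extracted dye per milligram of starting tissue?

I start with what holds the dye. Oil Red O partitions into neutral lipid, so the amount extracted should scale approximately with the triglyceride left in the muscle. Weighing before decellularization gives the right denominator, and any sex difference in muscle size is accounted for.

My main question is whether three days in SDS before fixation would wash the fat away. SDS readily dissolves membranes and myofibre proteins, but it is much less effective at solubilizing bulk triglyceride, and large adipocyte droplets remain caged in their collagenous matrix. This is why decellularizing fatty tissue usually needs a separate solvent step to remove the lipid. Some loss is possible, but an equal fractional loss would leave the ratio intact, and displacement within the muscle would not affect a total extract. To erase a twofold difference, females would have to retain only half as large a fraction of their lipid as males. With both sexes processed together, I see no reason to expect that. Removing the small droplets inside myofibres actually makes the reading more specific to adipocytes.

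I also wonder about dye held by the matrix or left after rinsing, since a shared background pulls the ratio towards one. If background were a fifth of the male lipid signal, for example, a true ratio of 2 would read as about 1.8. It would need to rival the lipid signal to reduce that to 1.5, which is unlikely in rinsed, glycerol-injured muscle with substantial fat at three weeks. The saline legs will indicate how high the baseline is.

I therefore expect injured female muscles to yield about twice as much dye per milligram of starting tissue as injured male muscles, perhaps slightly less than twice because of background, provided the extracts are read within the standard curve. The saline-injected muscles should read much lower in both sexes.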